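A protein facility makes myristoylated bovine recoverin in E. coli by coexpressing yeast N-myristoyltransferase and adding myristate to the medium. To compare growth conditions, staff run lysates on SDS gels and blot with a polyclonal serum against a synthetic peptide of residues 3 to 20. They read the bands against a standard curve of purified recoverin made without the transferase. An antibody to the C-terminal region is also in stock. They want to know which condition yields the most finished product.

Each band contains two species, and the standard curve describes only the unmodified one. Serum raised against an unmodified N-terminal peptide may barely bind the myristoylated species, despite denaturation, its polyclonal nature, and an immunogen lacking Gly2. The best culture could then give the faintest band.

Let T be total recoverin and f its unmodified fraction. Suppose one unit of unmodified protein gives serum signal a, and one unit of modified protein gives ra. If the contributions add, the serum signal is

P = aT[f + r(1 − f)].

This single measurement cannot distinguish low yield from thorough modification. The C-terminal antibody binds far from the lipid, so its signal is Q = bT, where b is a constant. Dividing P by Q cancels T. Dividing again by a/b, the ratio for unmodified protein, leaves

R = f + r(1 − f), and hence f = (R − r)/(1 − r).

These quantities are obtained in five steps.

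1. Purify recoverin made with and without the transferase.
2. Check by intact mass that the modified preparation has shifted completely by 210 Da.
3. Blot dilutions of both beside the lysates, using each antibody within its linear range.
4. Normalize every P/Q to the unmodified standard. The modified standard gives r, and each lysate gives R.
5. Read T from the C-terminal standard curve, and rank conditions by T(1 − f).

If r is near zero, the serum counts only unfinished protein. If r is near one, it counts everything, the equation for f becomes unusable, and modification must be measured by mass. A vanished band suggests myristoylation only when Q is positive.

Palmitate is not a concern here. For a protein with nearby palmitoylation sites in eukaryotic cells, cysteine mutants with and without a Gly2-to-alanine change would also be needed.

The algebra extends qualitative evidence from a single antiserum, so measure r for this serum and confirm that known blends return the expected f.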